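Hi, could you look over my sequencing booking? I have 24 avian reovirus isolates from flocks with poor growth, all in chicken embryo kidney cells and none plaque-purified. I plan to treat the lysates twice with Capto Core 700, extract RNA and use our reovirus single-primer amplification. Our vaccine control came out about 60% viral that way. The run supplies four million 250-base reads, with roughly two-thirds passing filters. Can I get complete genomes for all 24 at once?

Probably not with that preparation. Your vaccine control is culture-adapted and flatters the workflow. Expect nearer 2% viral reads from flock isolates, since bulky host RNA escapes the resin and gets amplified too.

1. Keep the resin, but add rRNA depletion between extraction and reverse transcription. This matters most, and it usually brings the viral share past half. Bind DNA probes to chicken 18S, 28S and mitochondrial RNAs, treat with RNase H and then DNase I, and finish with beads. Adding Benzonase offers little more.
2. Budget raw reads as 200 × 23,500 / (250 × 2/3 × viral fraction). At 2%, each isolate takes 1.4 million, so only two fit. For depleted but uncharacterized isolates, assume a cautious 10%, or 280,000 each.
3. Start with twelve isolates, leaving room for uneven pooling. These expectations rest on limited evidence, so map the reads to chicken and virus before sizing the next batch.
4. Discard host reads, assemble de novo and confirm ten segments totaling about 23.5 kb, each near 30× or better.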